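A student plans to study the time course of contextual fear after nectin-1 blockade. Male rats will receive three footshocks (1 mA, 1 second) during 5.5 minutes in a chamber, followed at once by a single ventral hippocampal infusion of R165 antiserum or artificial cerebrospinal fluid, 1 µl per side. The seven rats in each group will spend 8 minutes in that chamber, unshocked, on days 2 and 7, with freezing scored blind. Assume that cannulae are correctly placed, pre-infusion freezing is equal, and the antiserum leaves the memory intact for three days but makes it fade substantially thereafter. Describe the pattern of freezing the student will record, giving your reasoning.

The freezing score begins with an association between chamber and shock. Both groups acquire it equally, since infusion follows training, and three 1 mA shocks should produce strong fear. By assumption, that memory is still intact on day 2, so both groups should retrieve it and freeze similarly.

That retrieval is the first place where fear could be lost or changed. Eight unshocked minutes can start extinction, so the day-7 score reflects the original memory, its fading and whatever the first test taught. To hide the treatment effect, however, extinction would have to bring controls close to the floor. One exposure after this training is more likely to cause a modest decline, and both groups receive it with equally intact memories. The antiserum could conceivably enhance extinction, but substantial fading is already given, so no such interaction is needed to produce a difference. Retrieval could also strengthen the memory, although nothing here suggests that it would cancel the fading. Separate animals tested only on day 7 would be needed to demonstrate independence from retesting, but the prediction does not depend on them.

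Finally, the remaining memory becomes scored immobility. Freezing may wane during each session, lowering the eight-minute average, but substantial memory loss should still show.

The student should therefore record high, similar freezing in both groups on day 2. On day 7, controls should still freeze considerably, probably somewhat less than before, while antiserum-treated rats should freeze markedly less than both the controls and their own day-2 level.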